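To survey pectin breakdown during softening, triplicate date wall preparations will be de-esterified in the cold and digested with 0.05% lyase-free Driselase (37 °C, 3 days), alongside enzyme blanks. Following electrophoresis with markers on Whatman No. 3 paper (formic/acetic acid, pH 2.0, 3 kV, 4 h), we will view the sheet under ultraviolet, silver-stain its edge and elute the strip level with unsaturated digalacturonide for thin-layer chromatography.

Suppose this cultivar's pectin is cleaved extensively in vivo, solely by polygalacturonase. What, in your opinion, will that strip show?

Polygalacturonase cleaves by hydrolysis, so even extensive action leaves only saturated chain ends. After de-esterification, Driselase will reduce this homogalacturonan almost entirely to free galacturonic acid. It releases unsaturated digalacturonide only where an elimination has already introduced a double bond, and neither the fruit nor the digest supplies a lyase here.

One possible source of a false signal is chemical beta-elimination of methyl-esterified pectin during alkaline treatment. In the cold, however, ester hydrolysis is strongly favoured, and the de-esterified chain resists elimination. A visible spot would require appreciable cleavage during that short vulnerable period, whereas only traces are likely.

Another possibility is that saturated products travel into the strip. At pH 2.0, galacturonic acid and its saturated oligomers are only slightly ionised. The unsaturated residue is a distinctly stronger acid, so the unsaturated disaccharide moves well ahead of them towards the anode. Three days of digestion should also leave very little saturated oligomer. Heavy overloading could smear a little monomer into the strip, but thin-layer chromatography would distinguish it from the marker.

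The strip should therefore be essentially negative, with no ultraviolet-absorbing or silver-stained band attributable to unsaturated digalacturonide and no matching spot on the chromatogram. A strong silver-stained galacturonic acid band will lie nearer the origin. That band would appear whether or not polygalacturonase had acted in the fruit, because Driselase produces it from intact pectin too. The empty strip thus indicates no detectable lyase action and is fully compatible with extensive hydrolytic breakdown.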